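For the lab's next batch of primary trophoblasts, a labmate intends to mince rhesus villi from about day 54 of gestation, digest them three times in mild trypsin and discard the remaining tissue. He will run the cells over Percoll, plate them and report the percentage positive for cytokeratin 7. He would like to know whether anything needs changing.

He would be throwing away the better source. From these villi, three rounds give cultures that are only around 40% cytokeratin 7-positive and vimentin-negative, while the next five give over 90%. His stain would miss the difference, because about half the early cells carry both markers. What those cells are remains open. Continuing does not raise stromal contamination, as about one cell in a hundred is vimentin-only in either culture. He should extend to eight rounds, keep rounds 4–8, and add vimentin to his stain at 24 h.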